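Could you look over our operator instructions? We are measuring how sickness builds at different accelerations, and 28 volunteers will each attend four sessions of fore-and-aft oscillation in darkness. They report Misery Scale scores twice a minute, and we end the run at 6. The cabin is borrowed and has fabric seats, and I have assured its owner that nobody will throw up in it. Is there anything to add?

Change the cutoff and withdraw that assurance. Mild nausea can turn into vomiting between two of your ratings, even when scores have been flat. Over four sessions ending at 6, expect roughly a quarter of your volunteers, about seven, to retch or vomit, although that estimate is very uncertain.

End each run at the first score of 4 or higher, since protecting the cabin comes first, and have changes reported instantly. This earlier cutoff is unproven, so cover the seats, supply bags, and pilot it with observation continuing after the motion ends.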